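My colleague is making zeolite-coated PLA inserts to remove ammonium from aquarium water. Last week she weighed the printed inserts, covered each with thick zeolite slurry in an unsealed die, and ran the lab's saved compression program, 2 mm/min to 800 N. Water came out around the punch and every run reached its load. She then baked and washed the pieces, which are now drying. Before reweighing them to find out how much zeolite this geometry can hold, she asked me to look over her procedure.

The weight an insert gains comes from powder that reaches its struts during pressing and becomes embedded in the oven. In a leaking die, punch travel can either push slurry into the pores or squeeze water out of it. Her program allows minutes for the second process, which probably stiffens the slurry before much gets inside. A small gain would therefore say little about what the geometry can hold. Neither the drips nor the final load shows that the pores filled.

I recommend repeating the batch with the punch moving at 100–200 mm/min, before she tries more force or a new recipe. She should first compress an unused insert to establish that 800 N is below yield. A second spare, run in slurry at the new speed, will reveal any overshoot, which she should handle by reducing the stop setting. Each weighed insert can then be covered with slurry and pressed in one displacement-controlled movement to the target. There is no need to wring out the remaining water.

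The compacted zeolite should stay in place to hold up the struts during baking. The oven belongs a little above the melting peak from calorimetry, so 155 °C for 45 minutes suits a grade that melts at 150 °C. Extra time shrinks the pores. Cooling, 30 minutes of sonication in water, and drying come next.

Her coating fraction is the increase in dry mass divided by the final mass, and thickness is half the difference between the original and final pore widths. She should also cut through an insert and estimate coverage by thresholding electron images of the interior.

I can't say how much she will gain, since the support for fast pressing is preliminary and limited to calcium carbonate. To find the right setting for zeolite, she should step through several speeds under the same load and bake, and keep one where further increases add no weight.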